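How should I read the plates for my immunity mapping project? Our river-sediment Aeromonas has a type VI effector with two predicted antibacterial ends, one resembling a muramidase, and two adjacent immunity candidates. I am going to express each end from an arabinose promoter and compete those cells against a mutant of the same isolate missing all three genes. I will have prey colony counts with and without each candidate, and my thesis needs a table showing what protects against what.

Killing that only one candidate prevents gives you a pair. No killing gives you an open question. There is an Aeromonas domain that is secreted and can intoxicate E. coli, yet does no detectable harm to kin lacking immunity. A table based on kin would wrongly dismiss both it and its immunity gene.

For the first round, use four prey: vector only, each candidate singly, and both together. Your attackers should lack the chromosomal effector and express either the whole protein or one end with the secretion domain intact. Add vector-only and secretion-deficient attackers. Four attackers per prey cell, on LB agar with 0.05% arabinose for four hours at 30 °C, works. If both pairs emerge, you are finished.

Should an end spare kin, make sure it is secreted. Then express it directly in a second species, with a periplasmic signal for the muramidase and a secretion-domain-only control. E. coli is worth trying, but may not be susceptible. If it is unharmed, check expression and write "unresolved". If it is harmed, the domain is active, and you next need to learn whether a delivered dose kills.

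Your ordinary attacker cannot tell you, because its other antibacterial effectors will kill the new prey regardless. Find them by comparing wild-type and secretion-deficient secretomes, since a genome search can overlook one. Delete them, leaving immunity and structural genes alone. Check that this strain has stopped killing the new prey and that the full effector restores killing.

Now rebuild the four prey in the second species and use the stripped attacker with stronger induction; 0.1% arabinose works. Make all those changes together. If both ends harm this species, it should need both candidates against the whole protein. Claiming that kin are resistant would also require testing both species under matching attacker and induction conditions.

Fill in each pair from whichever prey shows specific rescue, and name that prey in the table.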